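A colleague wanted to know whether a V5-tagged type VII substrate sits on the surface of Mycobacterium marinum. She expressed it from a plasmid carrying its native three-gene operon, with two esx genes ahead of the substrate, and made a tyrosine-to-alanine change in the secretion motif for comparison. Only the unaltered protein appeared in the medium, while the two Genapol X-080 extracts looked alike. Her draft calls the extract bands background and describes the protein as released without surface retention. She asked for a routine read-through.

Using a motif mutant to define background is customary, but it assumes that whatever stops release also stops delivery to the extractable layer. These can have different requirements. Her mutant may still reach the surface, in which case she is discarding essentially the whole real signal.

She should delete both esx genes from the plasmid, preserving the promoter and the substrate's ribosome-binding site, coding region, motif and tag. This can remove both signals while the protein is still made. Support comes from qualitative work on a single substrate, so she must verify it for hers.

That means blotting whole cells, supernatant, extract and extracted pellet from the parent and deletion strains, with a lysis marker and PE_PGRS proteins as an extraction check. The control passes if the substrate is readily detectable in cells, even without accumulating, and absent from both outside fractions. A persistent extract band would call for a secretion-system mutant. The claim of no surface retention should wait for these blots and for immunostaining of intact bacteria.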